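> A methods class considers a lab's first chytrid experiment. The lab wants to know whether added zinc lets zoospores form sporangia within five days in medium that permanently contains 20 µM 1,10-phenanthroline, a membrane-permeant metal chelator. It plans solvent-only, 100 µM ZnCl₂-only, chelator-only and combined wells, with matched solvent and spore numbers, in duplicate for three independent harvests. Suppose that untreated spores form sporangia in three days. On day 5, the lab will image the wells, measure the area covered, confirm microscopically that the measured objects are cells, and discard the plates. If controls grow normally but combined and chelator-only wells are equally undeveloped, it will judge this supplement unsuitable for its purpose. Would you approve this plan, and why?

Let's see whether anything could make the lab reject a supplement that actually meets its needs. Could there be too little zinc? Phenanthroline binds zinc at up to three molecules per ion, so 100 µM zinc is a generous excess over 20 µM chelator. The medium might bind some, but that would be part of how this supplement performs in this medium. Could the zinc itself be toxic? It could, and the zinc-only wells would show that, just as the solvent wells would expose a poor harvest.

The chelator enters cells, so it might take iron or another metal, or kill the spores before zinc can help. The zinc complex might even be harmful in its own right. Those possibilities would matter if a failed rescue were taken to mean that development does not depend on zinc. But the lab only proposes to call this supplement unsuitable, and that holds whichever mechanism is responsible.

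Discarding the plates gives me a moment's pause, because undeveloped cells might be delayed or reversibly arrested. Keeping them longer or washing out the chelator could distinguish those states from death. Yet the question specifies five days and permanent exposure, so recovery on day eight, or in fresh medium, would not change the answer. The deadline also allows two days beyond normal development.

What about the measurement? Zinc can precipitate in some media and inflate the covered area, but they are already confirming that the objects are cells. That same look down the microscope will distinguish sporangia from small encysted spores. Controls may have released a second generation by day five, which would complicate a percentage rescue, but hardly the distinction between development and none. Three independent harvests with matched duplicate wells are reasonable for so plain a contrast.

None of these objections survives the narrow question being asked, so yes, I would approve the plan as it stands, with good confidence. If the controls grow and both chelator groups remain equally undeveloped, the lab is entitled to conclude that this supplement does not do the job.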